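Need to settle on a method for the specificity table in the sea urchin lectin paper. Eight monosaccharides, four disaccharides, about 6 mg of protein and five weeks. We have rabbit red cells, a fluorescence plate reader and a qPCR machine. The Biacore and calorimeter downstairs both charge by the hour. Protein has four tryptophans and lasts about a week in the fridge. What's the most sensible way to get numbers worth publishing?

I'd use haemagglutination inhibition for all twelve sugars, then add Kd values for the best three or four by tryptophan fluorescence. Inhibition is the standard method for a specificity table, should use well under 1 mg, and doesn't depend on binding producing an optical change.

Use four agglutinating units of lectin against twofold sugar dilutions starting at 200 mM, or 100 mM where solubility limits you. Mix 25 µL of each, leave for 30 to 60 minutes, add 50 µL of 2% washed rabbit cells in U-bottom plates, and read after an hour. Use Tris-buffered saline with 5 to 10 mM calcium chloride unless you know the lectin is calcium independent. Include sugar-only controls and a lectin back-titration, and run duplicates on three days. Report the median minimum inhibitory concentration and potency relative to one reference sugar, treating single-well differences as noise. List negatives as "no inhibition" at the highest concentration tested. Calling them non-binders would take a direct measurement in solution, since the assay only reports on sites that hold the red cells.

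In week one, check that an aliquot keeps its titre after snap freezing. If so, freeze the lot in single-use portions. If not, do the inhibition assays and fluorescence that week. Also scan 1 to 2 µM protein with and without your best sugar, exciting at 295 nm and reading 320 to 380 nm in a UV-suitable plate, provided your reader reaches those wavelengths. Four tryptophans don't guarantee a response, but a reproducible change of about 10% justifies twelve-point titrations in triplicate with sugar blanks.

If fluorescence is flat, try thermal shift on the qPCR machine, with 5 µM protein and 5× SYPRO Orange in 20 µL. It gives a cheap independent ranking, though not room-temperature affinities. Pay for ITC only if you still need true Kd values, and then for the top two sugars, reserving about 3 mg. I'd skip the Biacore, since such small, weak ligands give little signal and take paid hours to optimise. Aim to finish measuring by week three, leaving two for repeats and writing.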